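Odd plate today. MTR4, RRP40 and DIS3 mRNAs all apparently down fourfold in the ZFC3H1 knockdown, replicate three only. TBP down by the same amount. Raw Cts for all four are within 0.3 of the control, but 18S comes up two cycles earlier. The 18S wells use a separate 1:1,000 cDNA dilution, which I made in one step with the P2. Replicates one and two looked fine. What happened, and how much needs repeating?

My 18S dilution is almost certainly off. Two cycles is fourfold, which explains every apparent drop, and the raw target Cts haven't moved. I probably carried extra cDNA on the outside of the P2 tip. Only the 18S wells need repeating for now.

1. I'll remake the replicate three control and knockdown dilutions from the original cDNA, using three serial steps of 5 µl into 45 µl.
2. I'll rerun 18S in triplicate, with TBP at its usual dilution to link the plates.
3. If the gap persists, I'll recheck the RNA concentrations and redo the RT for that pair.

Meanwhile, normalizing to TBP shows that MTR4, RRP40 and DIS3 are essentially unchanged, so I don't need another transfection.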